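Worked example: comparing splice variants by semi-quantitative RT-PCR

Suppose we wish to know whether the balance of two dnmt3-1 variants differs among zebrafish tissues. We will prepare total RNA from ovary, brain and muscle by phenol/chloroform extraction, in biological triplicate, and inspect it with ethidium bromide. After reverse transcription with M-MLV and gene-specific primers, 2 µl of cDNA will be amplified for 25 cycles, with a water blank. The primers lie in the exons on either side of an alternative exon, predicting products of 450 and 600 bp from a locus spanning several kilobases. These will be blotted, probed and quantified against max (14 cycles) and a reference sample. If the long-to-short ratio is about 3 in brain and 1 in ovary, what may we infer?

The signal begins as two transcripts in the same extract. Phenol/chloroform extraction may carry genomic DNA along with them, and a water blank would not reveal this. However, the primers flank an alternative exon and its introns, so a genomic product should be much longer, amplify poorly and run away from the 450 and 600 bp bands. Unspliced RNA is excluded for the same reason. Mimicking a band would require something like a processed pseudogene or tissue-specific contamination with earlier product, and nothing here suggests either.

The transcripts are next copied, amplified, transferred and probed. The longer one may be left behind somewhat more often during reverse transcription or PCR, while the probe may detect the two unequally. These biases can shift the absolute ratio, but they act on the same two sequences in every tissue and largely cancel when tissues are compared. Differences in RNA yield, cDNA input or max expression also cancel, because both bands come from one lane. Degradation would have to be severe and tissue-specific to produce a threefold shift over an extra 150 bases, and that should be evident on the RNA gel.

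Finally, late in PCR, long and short strands can pair as heteroduplexes and leave their expected bands, and heavily loaded bands can saturate the blot. At 25 cycles with sensitive probe detection, the reaction need not be near its plateau. Modest distortion is possible, but it is unlikely to turn equal underlying ratios into 3 and 1.

It may therefore be inferred that the balance of variants differs between the tissues, with the exon-containing form favoured roughly threefold more in brain than in ovary. Taken at face value, it makes up about 75% of the two forms in brain and 50% in ovary, although those percentages are less secure than the comparison. This describes steady-state RNA, and could reflect tissue differences in splicing or in transcript stability.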